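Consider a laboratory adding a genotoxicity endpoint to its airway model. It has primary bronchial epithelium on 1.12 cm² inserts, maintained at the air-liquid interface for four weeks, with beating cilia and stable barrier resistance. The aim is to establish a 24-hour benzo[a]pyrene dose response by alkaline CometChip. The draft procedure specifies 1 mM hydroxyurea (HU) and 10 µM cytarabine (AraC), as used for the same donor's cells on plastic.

The four weeks of differentiation are the important detail. Differentiated bronchial cultures tolerate less repair inhibition than their parent monolayers, for reasons that remain unknown. The drafted concentrations raise vehicle damage and narrow the range available for a response. Omitting the inhibitors also fails, because adduct excision then leaves few lasting breaks.

The appropriate starting point is fourfold lower, at 0.25 mM HU and 2.5 µM AraC, supplied basally throughout exposure. Because the supporting evidence is limited, verify it for each donor and medium:

1. Prepare 0, 0.125, 0.25, 0.5 and 1 mM HU, maintaining a 100:1 molar ratio to AraC.
2. Test each with apical vehicle and about 0.57 µg/cm² benzo[a]pyrene. Surface dose is concentration times volume divided by area, so these inserts need 85 µL of 7.5 µg/mL. Doses of 0.23 µg/cm² or less may go undetected.
3. Select a noncytotoxic pair that reveals damage while leaving controls near 20% tail DNA, and no higher than about 30%.

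Run the full dose response with and without this pair, using matched vehicle controls.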